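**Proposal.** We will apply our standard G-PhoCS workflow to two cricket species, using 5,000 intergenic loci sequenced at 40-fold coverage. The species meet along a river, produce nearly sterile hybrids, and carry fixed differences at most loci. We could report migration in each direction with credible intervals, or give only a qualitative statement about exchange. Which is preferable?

**Review.** Many readers will worry about miscalled genotypes imitating shared variation, but your coverage makes that a minor concern.

I thought longer about relying on a sampler's own intervals, since uncertainty measured from one starting point can miss answers reachable from another. G-PhoCS estimates can change size and direction between runs above about one effective migrant per generation. The probable reason is that populations behaving almost as one retain little evidence of who moved where.

That degree of mixing is absent here. Species with nearly sterile hybrids and fixed differences throughout the genome are far from a single breeding pool. Take the first option, and report both directional estimates with their intervals after your ordinary convergence checks.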